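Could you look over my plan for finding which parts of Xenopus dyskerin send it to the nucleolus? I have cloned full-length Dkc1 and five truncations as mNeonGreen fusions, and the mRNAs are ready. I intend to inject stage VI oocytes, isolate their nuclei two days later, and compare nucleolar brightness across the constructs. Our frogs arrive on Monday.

Use embryos instead. Oocyte nucleoli are already built, and even full-length tagged dyskerin can fail to accumulate there, probably because its sites are filled and rarely vacated. Your truncations would then have no signal to lose. Dyskerin does accumulate in embryos, whose dividing cells keep building nucleoli.

Inject 100–500 pg at the one- or two-cell stage, titrating to the lowest clearly visible dose, and image after gastrulation. The evidence is limited, so first confirm that full-length Dkc1 is brighter in nucleoli than in nucleoplasm, with Gar1 as a positive control. Then compare truncations.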